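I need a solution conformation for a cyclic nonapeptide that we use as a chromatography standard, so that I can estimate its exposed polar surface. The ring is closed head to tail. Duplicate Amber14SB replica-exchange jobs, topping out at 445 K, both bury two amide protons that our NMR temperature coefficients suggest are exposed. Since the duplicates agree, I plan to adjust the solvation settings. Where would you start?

I would start with sampling. Duplicates can get stuck behind one barrier, where adjoining ψ torsions must rotate together, so their agreement does not convict the solvent. Make three independent changes: lift the maximum temperature until those torsions flip repeatedly, switch to simulated tempering, and borrow Amber96's ψ terms. If heating alone depletes the buried form at 300 K, it was probably trapped. For your surface estimate, combine equal frame counts from Amber96 and Amber14SB under both samplers and use the largest cluster. Artifacts tend to vary across protocols, while the real conformation returns.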